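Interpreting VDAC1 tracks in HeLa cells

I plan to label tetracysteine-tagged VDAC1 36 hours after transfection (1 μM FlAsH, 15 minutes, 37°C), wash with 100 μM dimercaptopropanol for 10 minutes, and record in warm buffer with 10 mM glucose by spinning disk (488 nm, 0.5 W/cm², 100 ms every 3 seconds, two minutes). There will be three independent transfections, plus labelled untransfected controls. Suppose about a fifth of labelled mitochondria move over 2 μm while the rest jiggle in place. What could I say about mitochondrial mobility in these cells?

The camera reports the position of bound FlAsH, which can attach to endogenous thiols as well as tagged VDAC1. If specific labelling were absent, transfected cells would resemble the labelled untransfected controls. Mitochondrial outlines clearly brighter than those controls after the dithiol wash would make background an unlikely source of tracks.

Excited dye could also generate reactive oxygen species, depolarising mitochondria and making mobile ones appear stationary. However, about 40 exposures of 0.1 seconds at 0.5 W/cm² deliver only about 2 J/cm². That is a gentle dose, unlikely to arrest most mitochondria within two minutes. Appreciable damage would tend to appear as declining movement or rounding late in the recording. If sustained transport were absent altogether, local jiggling would rarely produce displacements over 2 μm, which are also far beyond localisation error.

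The result would therefore support saying that about 20% of labelled mitochondria in these VDAC1-expressing HeLa cells moved more than 2 μm within two minutes, while most remained locally confined. That is a plausible pattern for HeLa cells, provided distance means displacement from the starting point, since summed steps accumulate jitter. The tracks describe whole organelles over this interval and do not imply that the remainder are permanently immobile.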